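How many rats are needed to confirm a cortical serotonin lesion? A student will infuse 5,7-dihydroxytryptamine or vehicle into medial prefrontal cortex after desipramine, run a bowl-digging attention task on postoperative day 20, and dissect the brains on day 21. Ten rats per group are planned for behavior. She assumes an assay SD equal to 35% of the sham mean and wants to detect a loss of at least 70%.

The calculation needs the deficit present at dissection. When months pass after a local infusion, serotonin can return, partly in medial prefrontal cortex and completely in orbitofrontal cortex, and verification requires a separate early cohort. Here dissection comes at three weeks, one day after the task, so the behavioral rats themselves provide the right tissue.

Each measurement is its group mean plus animal and assay variation. For independent groups of size n, the difference between means therefore has variance 2 × SD²/n. A two-sided test at 0.05 reaches 80% power when the true difference equals 1.96 + 0.84 = 2.8 standard errors. Rearranging gives n = 15.7 × (SD/difference)², or approximately 16 × (SD/difference)² + 1 after allowing for small samples.

Her values give 16 × (35/70)² + 1 = 5 per group. The planned ten are sufficient, with room for losses. She should assay them as intended, compare raw serotonin concentrations with shams, and check noradrenaline, dopamine and adjacent cortex for selectivity.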